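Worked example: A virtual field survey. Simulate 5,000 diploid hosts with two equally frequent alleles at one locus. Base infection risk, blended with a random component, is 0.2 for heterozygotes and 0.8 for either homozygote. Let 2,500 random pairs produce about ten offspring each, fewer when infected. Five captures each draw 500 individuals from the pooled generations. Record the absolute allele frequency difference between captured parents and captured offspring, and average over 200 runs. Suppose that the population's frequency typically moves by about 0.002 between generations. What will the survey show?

With 2,500 random captures and 200 runs, we might expect the survey to recover the true shift of about 0.002. That requires sampling noise either to be smaller than the shift or to average away.

Parents make up only about a sixth of the pooled population, so each run catches roughly 430 distinct parents and 2,000 offspring. At an allele frequency of 0.5, the standard errors are about √(0.25/860) = 0.017 and √(0.25/4,000) = 0.008. The difference thus has a standard error near 0.019, some nine times the real change.

Nor does this noise average away, because taking the absolute value makes every error positive. Even with no true change, the mean absolute difference would be about 0.8 times the standard error. More runs only estimate that floor more precisely.

The survey will therefore show an apparent shift of roughly 0.015, about seven times the true one and almost entirely due to sampling. Shuffling the generation labels would give nearly the same value.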